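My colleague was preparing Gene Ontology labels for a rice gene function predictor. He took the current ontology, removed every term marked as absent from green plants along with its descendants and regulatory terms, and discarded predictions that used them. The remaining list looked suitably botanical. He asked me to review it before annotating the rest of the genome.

The tidy list hides what was lost. Some terms curated for plant genes descend from, or regulate, terms marked as non-plant, so this deletion removes real biology. He should rebuild from experimental annotations across all green plants, adding plant-only terms and all ancestors. Each constraint conflict then needs individual review: keep genuine plant processes, reject unsound annotations, and recompute the ancestors. Predictions outside the set should become hypotheses at the most specific allowed ancestor along every upward path, with the originals recorded. Any experimental annotation still lost needs an explanation.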